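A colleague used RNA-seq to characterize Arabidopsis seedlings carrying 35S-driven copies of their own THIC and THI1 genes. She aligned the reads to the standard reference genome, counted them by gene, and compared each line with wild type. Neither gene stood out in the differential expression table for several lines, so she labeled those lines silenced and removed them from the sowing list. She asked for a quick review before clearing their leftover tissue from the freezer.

The tissue and the lines should be kept. Gene-level counts pool transgenic and native reads, just as coding-region PCR does. When both genes are introduced, native output can apparently fall enough to leave the totals flat, even in seedlings with over ten times the usual free thiamin. Thiamin pyrophosphate (TPP) represses native THIC through a riboswitch. THI1 has no such switch, but it can decline too, for unknown reasons.

She should add the constructs to the reference, realign, and count reads that cover transcribed regions unique to each transgene. Wild type should have none. Reads from untranslated regions found only in the native genes should be counted separately. That check matters because the evidence for native repression is limited and indirect. If coverage is sparse, RT-qPCR of the same regions will serve.

She should then measure free thiamin, thiamin monophosphate and TPP in the frozen tissue by LC–MS/MS, reporting each alongside their molar sum. Silencing becomes a reasonable label when transgene transcript is absent and the metabolites also resemble wild type.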